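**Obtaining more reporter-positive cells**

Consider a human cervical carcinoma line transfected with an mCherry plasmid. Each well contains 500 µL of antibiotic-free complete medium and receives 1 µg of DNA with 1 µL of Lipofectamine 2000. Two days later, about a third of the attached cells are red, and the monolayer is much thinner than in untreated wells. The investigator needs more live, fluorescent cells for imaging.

A thin monolayer may reflect apoptosis triggered by lipofection. Gentle medium does not necessarily prevent it, whereas inhibiting caspases can substantially increase both survival and the proportion of cells expressing the plasmid.

Add 1 µL of 50 mM Q-VD-OPh in DMSO to each well, giving 100 µM, 20 minutes before the complexes. Leave this pan-caspase inhibitor in until readout or for 48 hours, whichever comes first, and include it in any replacement medium. For longer cultures, then wash twice and feed normally.

Because support is limited to a little work in human cancer lines, compare triplicates at 10, 30 and 100 µM with matched DMSO and untransfected controls. Collect floating cells with attached ones, since the monolayer alone conceals deaths, and measure dye exclusion and fluorescence. Choose the lowest dose that maximizes yield, defined as total cells × viable fraction × positive fraction among viable cells.

The treatment is unsuitable for studying caspase-dependent processes, and rescued cells may remain stressed.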